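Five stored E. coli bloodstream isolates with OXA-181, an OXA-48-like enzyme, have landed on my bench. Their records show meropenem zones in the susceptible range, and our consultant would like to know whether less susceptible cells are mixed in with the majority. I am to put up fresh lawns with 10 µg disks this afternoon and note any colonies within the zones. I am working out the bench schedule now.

Book two readings of the same plates, at 18–20 hours and at 40, keeping them at 37 °C. Survivors may grow too slowly to show overnight, so tomorrow I can only mark a clean zone undetermined. Inner E. coli colonies at either visit count as positive, and screen-negative has to wait for the second. Rather than stop early for fear of fading meropenem, I will carry a susceptible strain and a meropenem–avibactam disk throughout, repeating if that strain's zone grows colonies. The 40-hour endpoint rests on little evidence, so positives go for population analysis profiling.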